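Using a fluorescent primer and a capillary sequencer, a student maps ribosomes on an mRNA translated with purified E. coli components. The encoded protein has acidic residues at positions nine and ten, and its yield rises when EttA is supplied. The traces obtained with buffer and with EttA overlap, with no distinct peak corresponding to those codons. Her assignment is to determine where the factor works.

**1. Do the traces rule out action at the acidic pair?**

No. A peak, like a gel band, requires a ribosome to remain on the mRNA and block primer extension. An acidic nascent chain may cause it to fall off, leaving EttA no peak to remove.

**2. Which samples should she run next?**

She should test buffer, active EttA and EttA-EQ2 on both the original mRNA and a version with the pair changed to asparagine or glutamine, initially using 5 µM protein. EQ2 cannot hydrolyse ATP and stays on ribosomes it binds. Some are caught at initiation, but others can travel to the motif and be held there. If she sees only an initiation peak, she should dilute EQ2. She also needs thiostrepton initiation markers, ribosome-free samples and sequencing references.

**3. What would identify the site?**

She should look for an internal EQ2 peak that is lost in the neutralised EQ2 sample. Its absence with buffer suggests an unstable complex, whose P site lies about 15–16 nucleotides upstream. Identifying the causal residue takes reporter mutations, and demonstrating drop-off takes an independent assay.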